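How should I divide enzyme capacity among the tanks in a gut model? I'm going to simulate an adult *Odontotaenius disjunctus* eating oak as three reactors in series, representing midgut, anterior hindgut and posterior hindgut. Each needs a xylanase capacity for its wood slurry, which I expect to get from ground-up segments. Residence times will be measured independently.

Only about one-fifth of this beetle's midgut xylanase comes out with the contents, whereas the hindgut has no comparable shortfall. Ground segments would make your first tank strongest, although the hindgut's combined contents have around twice the activity of the midgut's.

Cut each segment open, peritrophic membrane included, and collect the slurry with its wood. Assay the supernatant and a washed-pellet extract at the region's pH, then add them per gram of beetle. Whether wall enzymes reach the wood is unproven either way, so assay them as a separate term, and set your tank capacities from the contents.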